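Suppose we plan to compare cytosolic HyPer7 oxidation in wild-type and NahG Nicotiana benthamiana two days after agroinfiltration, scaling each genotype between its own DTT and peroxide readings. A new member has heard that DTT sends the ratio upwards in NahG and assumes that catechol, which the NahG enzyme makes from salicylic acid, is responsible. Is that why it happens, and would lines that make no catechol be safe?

In NahG cytosol and plasmodesmata, 10 mM DTT does raise the ratio within three minutes. The cause is unsettled. DTT might react with catechol or haem introduced through transgenes, or push a strained redox buffer into making oxidants. Lacking catechol is no guarantee, because the rise also occurs at wild-type plasmodesmata carrying targeted ascorbate peroxidase.

1. Leave DTT out of the NahG calibration. It sets the minimum too high, which understates oxidation and can manufacture a genotype difference.
2. Test any other line before calibrating it, since the reversal is not established elsewhere. Infiltrate matched leaves of several plants with water or 10 mM DTT, and compare F488/F405 at three minutes in each compartment and condition.
3. Accept DTT as a minimum only where the ratio clearly falls. One failing group is enough to spoil a calibrated comparison.
4. For this experiment, divide every cytosolic ratio by the mean of the water-infiltrated wild type. No DTT reading enters that figure, so use it to compare the two genotypes.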